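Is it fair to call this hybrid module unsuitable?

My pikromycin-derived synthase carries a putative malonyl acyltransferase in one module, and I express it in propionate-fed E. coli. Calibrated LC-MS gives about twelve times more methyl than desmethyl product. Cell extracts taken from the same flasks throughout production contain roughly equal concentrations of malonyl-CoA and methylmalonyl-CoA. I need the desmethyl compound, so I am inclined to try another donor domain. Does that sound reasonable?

Best answer: Yes, go ahead. Excess methyl product is misleading when propionate feeding leaves malonyl-CoA far scarcer than methylmalonyl-CoA. That situation calls for malonate feeding with the uptake and activation genes matC and matB before any verdict. Your measured pools were about equal throughout production, so unequal supply cannot explain your result.

Dividing the desmethyl/methyl ratio by the corresponding pool ratio gives a selectivity of about one twelfth. Report that the assembled module favours methylmalonyl-CoA, without assigning the cause to the acyltransferase alone, and try your next donor.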